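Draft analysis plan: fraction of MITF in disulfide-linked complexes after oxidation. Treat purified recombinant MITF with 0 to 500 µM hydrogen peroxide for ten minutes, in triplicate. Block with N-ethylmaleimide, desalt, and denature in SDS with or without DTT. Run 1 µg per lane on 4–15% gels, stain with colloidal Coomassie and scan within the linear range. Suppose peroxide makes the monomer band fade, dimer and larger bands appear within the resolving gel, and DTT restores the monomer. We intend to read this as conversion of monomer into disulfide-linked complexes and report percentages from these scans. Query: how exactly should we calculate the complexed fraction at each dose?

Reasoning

Could the upper bands be something other than disulfides? Peroxide can promote other crosslinks, such as dityrosine, but DTT would not reverse those. Could disulfides form during denaturation? N-ethylmaleimide limits that, and the untreated sample shows the background. The qualitative reading looks sound.

Could monomer fade while still being present? On a blot, oxidation might hide an epitope or alter transfer. Here Coomassie stains the protein directly and should care little about cysteine oxidation. An internal disulfide could shift the monomer slightly, so I would integrate the whole monomer region.

Could complexes go uncounted? Some might stay in the well or be lost during desalting. But the described products enter the resolving gel, and DTT restores the monomer. That argues against major loss during preparation. The paired lanes also show whether the total signal is conserved.

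Do dimers need dividing by two? No. Stain roughly tracks protein mass, so the signal already reflects the number of MITF subunits. What should the denominator be? The total within the same lane cancels loading differences. I am fairly confident that ordinary densitometry will serve.

Go ahead as planned. In each lane without DTT, subtract background and integrate the monomer region as M. Integrate everything from the dimer upward, including smear, as C. Keep the boundaries the same across doses. The percentage complexed is 100 × C/(M + C). If the paired DTT lane retains upper signal, calculate its percentage the same way and subtract it to get the reducible share. Do this for each replicate, then report the mean and standard deviation at every dose, including zero. Label the result as the percentage of MITF mass in disulfide-linked complexes.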